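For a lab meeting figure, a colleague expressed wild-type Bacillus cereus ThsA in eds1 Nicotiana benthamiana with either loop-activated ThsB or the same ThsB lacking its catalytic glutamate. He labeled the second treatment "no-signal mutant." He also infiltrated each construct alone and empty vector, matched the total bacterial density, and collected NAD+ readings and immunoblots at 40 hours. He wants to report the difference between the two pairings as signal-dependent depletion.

The "no-signal" mutation is in ThsB, and ThsA is wild type in both pairings. That makes this a sound comparison. Trouble arises when signaling is blocked by altering ThsA's SLOG pocket, because that domain apparently helps keep the NADase off and its mutants can become active on their own. Here the pocket is untouched, and the control simply withholds the signal.

He should proceed as planned. The blots should show comparable protein levels between pairings, and active ThsB alone should leave NAD+ near the empty-vector level. For each plant, he can then calculate percent signal-dependent depletion as 100 × (1 − A/D), where A is NAD+ with ThsA plus active ThsB and D is NAD+ with ThsA plus dead ThsB. The figure should show individual plants, their mean and a confidence interval.

A mild drop in the control relative to empty vector would be ordinary basal ThsA activity, and it should resemble ThsA alone. My only edit is to name the mutated protein in the label.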